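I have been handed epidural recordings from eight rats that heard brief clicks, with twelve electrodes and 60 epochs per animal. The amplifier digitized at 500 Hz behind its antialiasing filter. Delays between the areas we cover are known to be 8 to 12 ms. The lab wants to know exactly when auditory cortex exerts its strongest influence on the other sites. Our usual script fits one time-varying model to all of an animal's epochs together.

The number of lags a model needs equals the longest delay times the sampling rate. At 1000 Hz or more, a General Linear Kalman Filter fitted jointly to all trials, with adaptation constants near 0.02, can overfit and miss the driver. There I would fit epochs separately and average their connectivity. But I have 500 Hz data and known delays, so six lags suffice. Joint fitting suits this case, and its quicker tracking helps with timing. I will run our script at order six, with both constants at 0.02.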